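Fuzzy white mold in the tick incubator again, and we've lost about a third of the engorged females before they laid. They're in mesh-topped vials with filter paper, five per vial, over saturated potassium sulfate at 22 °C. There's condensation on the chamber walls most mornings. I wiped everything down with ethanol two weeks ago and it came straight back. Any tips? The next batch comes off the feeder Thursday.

Your chamber is most likely too wet. Potassium sulfate holds about 97% humidity, so a slight overnight temperature drop causes condensation. Switch to saturated potassium nitrate, at about 93 to 94%, or potassium chloride, at about 85%, if your species tolerates drier air. Keep undissolved crystals in the tray, move the chamber away from cooling surfaces, and log the temperature overnight.

Spores are probably surviving too, because ethanol doesn't kill them reliably. Before Thursday, discard the old salt solution, paper and mesh. Treat the chamber and seals with fresh 1:10 household bleach for ten minutes, then rinse and dry thoroughly. Use new vials, and keep the survivors elsewhere.

The females may also carry mold and blood residue from the feeder. Rinse them in sterile water, blot them fully dry, and house them one per vial. Check daily, replacing damp paper and removing dead ticks in closed vials. If possible, split the batch between two sealed boxes so one outbreak can't take them all.

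Watch where any new growth starts. Mold on the paper first suggests dampness or residue, while mold appearing only after death may mean the females are dying of something else, so check the blood and feeder hygiene. If healthy females die and then sprout fungus from their joints despite drier conditions, have it identified, as it may be a tick pathogen.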